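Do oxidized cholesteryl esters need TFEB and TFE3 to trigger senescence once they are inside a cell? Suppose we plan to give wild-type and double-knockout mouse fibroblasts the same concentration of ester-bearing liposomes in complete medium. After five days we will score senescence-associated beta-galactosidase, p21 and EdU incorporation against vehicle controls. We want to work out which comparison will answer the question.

Begin with what produces a senescence score. A dose D, applied for time t, leaves an internal load L(D, t). The cell responds to that load, so at a fixed time its response above vehicle is R = f(L). Genotype can alter either L or f, and our question concerns f.

At a common dose we compare f_WT(L_WT) with f_KO(L_KO). This isolates f only when the loads are equal. If L_KO is near zero, the knockout will show almost no response even with its senescence machinery intact.

That possibility is real. In one wild-type and double-knockout pair, the knockout accumulates less dextran in full medium and gains no measurable cholesterol from these liposomes, while the wild type does gain it. The uptake picture is not uniform across laboratories, so L has to be determined in the cells at hand. The procedure follows from this.

1. On day five, calculate for each line L = (cargo/mg protein in treated cells) − (cargo/mg protein in vehicle cells). Assay the ester itself if possible. Total cholesterol is a usable proxy, but it also counts lipid from the medium that builds up in damaged lysosomes.
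2. Record dextran accumulation too. It cannot replace L, since different uptake markers give different answers.
3. If L_WT equals L_KO, compare senescence at the common dose.
4. If L_KO is lower, search for equal loads across a grid of doses and times, extending the knockout's doses upward. Pair each condition with the same amount of vehicle.
5. Plot R against L at a common scoring time. Separation of the curves over several shared loads indicates a difference in f.
6. Without shared loads, the two functions cannot be compared. Attempt another means of delivery, or load cells before depleting the factors.

We will therefore add lipid extraction wells to the senescence experiment, and assign TFEB and TFE3 a role after uptake only if the knockout senesces less at the same load.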